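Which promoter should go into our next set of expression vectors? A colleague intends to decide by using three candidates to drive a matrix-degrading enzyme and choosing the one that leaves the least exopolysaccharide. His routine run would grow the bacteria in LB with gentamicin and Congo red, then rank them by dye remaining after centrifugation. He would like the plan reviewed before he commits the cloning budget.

These rankings come from dye leaving solution, and absorbance cannot reveal how it left. Gentamicin precipitates Congo red in LB, so even a promoter that clears the matrix well could appear to leave plenty behind. This rests on hands-on experience with Pseudomonas aeruginosa, without a controlled comparison, and he should assume it holds for his broth too.

He should keep his maintenance cultures under selection, run all three candidates and every control without gentamicin, and choose the promoter from those readings.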